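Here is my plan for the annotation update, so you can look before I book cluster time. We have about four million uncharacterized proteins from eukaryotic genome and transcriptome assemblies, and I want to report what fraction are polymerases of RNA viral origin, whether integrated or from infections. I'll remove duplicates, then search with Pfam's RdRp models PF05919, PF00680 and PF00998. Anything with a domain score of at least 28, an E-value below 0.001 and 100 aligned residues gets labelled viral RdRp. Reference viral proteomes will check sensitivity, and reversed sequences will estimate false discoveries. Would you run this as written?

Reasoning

The result is a fraction of four million proteins, and true viral polymerases will probably be rare, so a small error rate could dominate the numerator. I first wonder about PF05919, which will find mitovirus remnants in plant genomes. Those count under the stated definition, so they are no problem. Host RNA silencing polymerases have a different catalytic fold and should seldom match. Three models will miss divergent viruses, but the reference proteomes will expose much of that gap.

What else have these genomes been accumulating? Retrotransposons copy themselves, then decay, leaving enormous numbers of distinct sequences that survive deduplication and often remain uncharacterized. Their reverse transcriptases share the palm fold and catalytic aspartate motifs with viral RdRps. That resemblance can extend beyond 100 residues, so the length filter offers little protection. Most should score below 28, but with so many variants, I expect some to cross it.

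Would the controls reveal that? The E-value describes chance matches to unrelated sequences, whereas these are real relatives. Reversal preserves composition but destroys motif order, so the decoys could look spotless while retroelements are being labelled viral RdRp. The viral reference set only measures sensitivity. I am fairly confident of this blind spot, though I cannot predict how much it would inflate the count.

I would book the time but change the labelling rule. Keep the search as a first pass, then score its hits against all of Pfam, including the reverse transcriptase families, and accept only regions where a viral RdRp model clearly wins, leaving close calls unresolved. Set that margin using known retroelement, group II intron and telomerase proteins as negatives alongside the viral positives. Rescoring only the hits should add little cluster time.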